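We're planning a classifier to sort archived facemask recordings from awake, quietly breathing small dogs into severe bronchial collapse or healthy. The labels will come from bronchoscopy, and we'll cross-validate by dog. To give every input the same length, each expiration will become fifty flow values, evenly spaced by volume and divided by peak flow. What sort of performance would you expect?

Look at how you make the lengths equal. Sampling once per unit of output represents busy periods generously and nearly idle ones scarcely at all. A model then has very little to learn from if the classes differ mainly in how long they idle.

Yours do. In severe collapse, a short gush of air is commonly followed by a weak flow that takes up most of expiration. It will land in your last few values, while the rest may show none of the scooping associated with obstruction. A model might exploit those few, so I can't give an accuracy, but I suspect it will do worse than it could. You might then blame the recordings.

Space the fifty values evenly in time, so that the tail gets its due, and add two features. One is the fraction of expiratory time left after flow drops below 25% of peak. The other is the area under the curve of remaining volume against time, divided by tidal volume times expiratory time. Severe cases should be high on the first and low on the second. Use medians of five to ten breaths, and compare both versions of the model on the same held-out dogs.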